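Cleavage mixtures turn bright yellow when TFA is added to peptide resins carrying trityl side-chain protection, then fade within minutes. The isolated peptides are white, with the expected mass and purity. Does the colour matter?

No, the colour is normal and harmless. TFA releases the protecting groups as trityl cations, which are intensely yellow. The colour fades as the scavenger, usually triisopropylsilane, reduces them to colourless triphenylmethane, which washes away in the ether. With white peptides of the expected mass and purity, there is nothing to change.

Fading doesn't mean that cleavage is complete, so allow the usual two to three hours, as groups such as Pbf on arginine come off more slowly. If a future peptide rich in trityl groups stays strongly yellow, add a little more silane, up to about 5% in total, and check the product for a peak 242 Da heavier, which indicates retained or reattached trityl, most often on cysteine.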